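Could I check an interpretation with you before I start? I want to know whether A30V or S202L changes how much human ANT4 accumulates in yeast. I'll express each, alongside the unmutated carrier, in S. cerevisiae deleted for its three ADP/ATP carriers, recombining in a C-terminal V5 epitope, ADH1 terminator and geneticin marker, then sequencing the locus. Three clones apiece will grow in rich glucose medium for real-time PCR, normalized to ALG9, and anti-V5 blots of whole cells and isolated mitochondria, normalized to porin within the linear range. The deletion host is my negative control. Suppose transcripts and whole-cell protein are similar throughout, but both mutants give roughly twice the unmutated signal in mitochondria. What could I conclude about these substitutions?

C-terminal tagging works best on proteins with an exposed, dispensable tail, so I'd first ask whether ANT4 qualifies. It is a tightly packed membrane carrier, but its import signals are internal and its C-terminus faces the intermembrane space. V5 therefore shouldn't mask a targeting signal. It could impair transport, which glucose growth wouldn't reveal. However, all three proteins carry it, so creating a twofold abundance difference would require a tag defect that both substitutions relieve. That seems less likely than an effect of the substitutions themselves.

Fractionation, in turn, assumes that protein pelleting with mitochondria belongs there, whereas a foreign hydrophobic carrier can aggregate or stick to membranes. That matters here, because similar totals with doubled mitochondrial signal imply that roughly half or more of the unmutated protein lies elsewhere or is lost during isolation.

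I'd conclude that both substitutions roughly double the tagged ANT4 recovered with mitochondria without raising transcript levels or total accumulation. The likeliest explanation is better import, insertion or retention, although these blots cannot distinguish among them. Before claiming more functional carrier, I'd check protease protection and compare tagged and untagged strains on ethanol-glycerol.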